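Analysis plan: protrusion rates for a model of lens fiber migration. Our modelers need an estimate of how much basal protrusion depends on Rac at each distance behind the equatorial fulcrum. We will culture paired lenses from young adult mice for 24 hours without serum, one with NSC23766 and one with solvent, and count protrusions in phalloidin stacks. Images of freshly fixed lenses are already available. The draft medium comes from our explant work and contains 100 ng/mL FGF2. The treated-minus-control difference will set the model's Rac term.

An estimate from the draft medium could put the Rac term falsely near zero. FGF itself suppresses Rac-dependent protrusions, leaving the drug little to remove. Even 5–25 ng/mL reduces protrusions and crowds the tips, and 100 ng/mL presumably does too. Intact lenses need only about 1 ng/mL.

1. Culture both arms with 1 ng/mL FGF2. Start NSC23766 at 100 µM and confirm that it is tolerated, since 200 µM makes fibers abnormal.
2. Before fitting, register solvent and fresh images at the fulcrum. Require smooth hexagonal bases in the youngest fibers and posteriorly directed lamellipodia in slightly older ones.
3. Read spikes and stress fibers among the hexagons as probable FGF2 shortage, and compressed tips with lost lamellipodia as probable excess. In either case, test 0, 0.5, 1 and 5 ng/mL and repeat at the best match.
4. Calculate paired differences separately for each zone.

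Support for these doses is limited and mostly qualitative. Because even 1 ng/mL may reduce normal lamellipodia, we will also give the modelers the fresh-versus-solvent difference.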